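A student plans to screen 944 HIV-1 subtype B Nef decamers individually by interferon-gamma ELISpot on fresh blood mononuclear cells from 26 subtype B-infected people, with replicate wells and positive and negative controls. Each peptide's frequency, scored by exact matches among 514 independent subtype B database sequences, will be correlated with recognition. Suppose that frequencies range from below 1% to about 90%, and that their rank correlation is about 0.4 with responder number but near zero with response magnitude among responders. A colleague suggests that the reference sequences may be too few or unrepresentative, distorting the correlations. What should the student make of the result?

ELISpot counts T cells that release interferon-gamma on meeting a peptide, generally because the donor's virus has already primed them. Database frequency approximates the chance that an infecting virus carries that exact sequence. Once a response is primed, its size depends on factors such as HLA presentation, antigen load and clonal expansion.

Could the reference set distort the comparison? With 514 independent sequences, the standard error of a frequency is at most about two percentage points, against a range of about 90. The rarest peptides may swap ranks, but rare and common ones will not, and such noise would slightly weaken a correlation. The database also matches the donors' subtype, so regional differences are unlikely to reorder the peptides enough to matter.

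The student should accept the result. Common Nef decamers tend to be recognised by more people, plausibly because more people have encountered them, but they show no tendency to elicit larger responses among responders. The association is moderate, leaving room for HLA type and other influences on recognition.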